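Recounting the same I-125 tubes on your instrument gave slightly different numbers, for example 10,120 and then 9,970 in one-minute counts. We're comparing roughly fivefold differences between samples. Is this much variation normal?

Yes, that is normal. Radioactive decay is random, and the standard deviation of a count is about its square root. At 10,000 counts, that is 100 counts, or 1%. The difference between two such readings has a standard deviation of about 140, so your gap of 150 is just what you would expect.

This is negligible beside a fivefold difference, so carry on with one-minute counts and your usual background subtraction. Even a sample five times lower, at 2,000 counts, has only about 2% counting error. Longer counts are only worthwhile for samples close to background.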